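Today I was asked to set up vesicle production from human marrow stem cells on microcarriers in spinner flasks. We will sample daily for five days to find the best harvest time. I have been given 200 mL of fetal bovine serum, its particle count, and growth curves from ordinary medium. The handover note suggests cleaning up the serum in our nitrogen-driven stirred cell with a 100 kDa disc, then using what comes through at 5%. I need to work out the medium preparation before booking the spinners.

Driving serum through with gas does not change what a 100 kDa membrane retains. I should expect to lose most of the protein and much of the growth factor activity along with the particles. The cells could stall while staying viable, and I might mistake the resulting plateau for the best harvest day. Doubling the serum to 10% is no reliable rescue.

Polyethylene glycol (PEG) should remove a similar share of particles and leave around four times as much protein, so I will start there.

1. I will make sterile 50% w/v PEG 6000. For a final percentage c, the stock needed is serum volume × c/(50 − c). Reaching 10% in an 80 mL pilot takes 20 mL, and leaves untreated serum for controls.
2. The mixture will sit overnight at 4°C before a 30-minute spin at 1,500 × g.
3. I will sterile-filter the supernatant and add it at 5%, which supplies 4% original serum and up to 0.5% PEG.
4. Correcting for dilution, I will divide the percentage of particles removed by the percentage of protein lost, hoping for about two. If too many particles remain, I will try 10–16% PEG and take the lowest concentration that suffices, since more PEG removes more protein.
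5. I will count cells on microcarriers for all five days beside a culture in 4% untreated serum. This is the deciding check, because the recipe has little validation across cell types.
6. A spinner with carriers and medium but no cells will be sampled and processed identically. Sample minus blank estimates yield, and sample divided by blank indicates purity.
7. Any functional assay will include that blank and PEG alone, since effects of leftover PEG on vesicle formation, cargo and uptake are untested.

If the project cannot accept PEG, I will ultracentrifuge serum diluted to 25% at 120,000 × g for 18 hours and allow for higher bovine background.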